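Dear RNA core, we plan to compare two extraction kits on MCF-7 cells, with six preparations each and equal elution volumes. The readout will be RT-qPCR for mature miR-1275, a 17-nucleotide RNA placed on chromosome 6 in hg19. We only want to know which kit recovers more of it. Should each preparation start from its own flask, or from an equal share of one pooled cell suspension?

A sequence this short, located on an older assembly, may also be made in regions that the assembly left out. Indeed, miR-1275 matches transcribed ribosomal repeats, so its signal could be wrongly credited to chromosome 6. Evidence that the repeats supply mature RNA is mixed, and anyone claiming an origin should search a complete assembly and measure the RNA after deletion.

That error needs a conclusion about a locus, however, and yours concerns recovery alone. Molecules from either origin count equally towards yield, so their source can't alter which kit wins.

Use the pooled suspension, as is usual for a kit comparison, because it removes differences between flasks. Mix well, dispense twelve equal aliquots, assign six to each kit, and assay equal volumes of eluate on one plate.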